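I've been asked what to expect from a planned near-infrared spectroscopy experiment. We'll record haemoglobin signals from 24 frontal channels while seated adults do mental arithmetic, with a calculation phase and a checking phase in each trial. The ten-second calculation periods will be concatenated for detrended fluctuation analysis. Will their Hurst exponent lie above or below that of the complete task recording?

The two numbers would have different histories. One comes from a continuous trace, and the other from fragments placed end to end. Whenever a measure depends on the order and spacing of samples, rearranging them can move it without any change in the process being measured.

I know which way this goes in task fMRI. Short, phase-locked BOLD segments generally give a higher exponent once joined, ending up near that of similarly segmented rest. The explanation is unsettled, although disruption of the trial rhythm may contribute. Our optical signal is also haemodynamic and driven by repeating trials, so my guess is "above". It is only a guess for this instrument, but it means I couldn't read a rise as evidence that calculating makes brain activity more persistent.

I'll reply that the whole-recording comparison can't isolate calculation, and propose one that might. We should take equal numbers of ten-second pieces from the onsets of calculation and checking, joining each set in order. We should also record rest, cut it into ten-second pieces, and shuffle them to the same total length. Calculating exponents for task and rest before and after cutting will show whether splicing pulls them together here. For the scientific question, I'll fit the three assembled series over a shared straight range of small scales and compare them channel by channel.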